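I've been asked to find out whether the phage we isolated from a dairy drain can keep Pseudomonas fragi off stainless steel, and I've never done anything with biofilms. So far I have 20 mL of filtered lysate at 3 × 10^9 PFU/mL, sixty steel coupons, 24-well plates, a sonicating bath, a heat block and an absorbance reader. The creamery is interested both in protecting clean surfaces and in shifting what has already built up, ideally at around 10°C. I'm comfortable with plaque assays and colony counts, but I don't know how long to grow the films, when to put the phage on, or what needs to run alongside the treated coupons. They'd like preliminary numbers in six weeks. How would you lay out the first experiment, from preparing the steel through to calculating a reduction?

I'd run prevention and removal side by side at 10°C, measuring viable counts.

1. Wash coupons in detergent, rinse, degrease with ethanol and autoclave. Meanwhile, confirm that the phage lyses your strain at 10°C.
2. Use six coupons to check growth at 48 and 72 hours, aiming for about 10^6 CFU/cm². Submerge each in 1 mL of tenth-strength TSB containing 10^5 CFU/mL. Diluted UHT milk is a more realistic follow-up.
3. Plan three independent runs of 18 coupons, giving each arm triplicates of live phage, medium alone and heated phage (90°C for 30 minutes, confirmed plaque-free), all in equal volumes.
4. For prevention, add phage at 10^8 PFU/mL with the bacteria and harvest at 48 hours.
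5. For removal, grow films for about 72 hours, rinse, and treat with that dose in fresh wells for 24 hours.
6. Rinse three times, sonicate in 5 mL of saline for five minutes and vortex. Pellet and wash the cells cold, since carried-over phage exaggerates killing.
7. Plate dilutions and count after 48 hours at 25°C.
8. Multiply CFU/mL by recovery volume and divide by exposed area. Subtract mean treated log10 CFU/cm² from the medium-only mean, reporting variation between runs. Report heated phage as a separate treatment, since it can itself increase biofilm and would then exaggerate your reduction if used as the baseline. This varies between systems and may not happen in yours, so check it against medium alone.

A reduction of one to two logs would be encouraging. If you see little, try 10^9 PFU/mL.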